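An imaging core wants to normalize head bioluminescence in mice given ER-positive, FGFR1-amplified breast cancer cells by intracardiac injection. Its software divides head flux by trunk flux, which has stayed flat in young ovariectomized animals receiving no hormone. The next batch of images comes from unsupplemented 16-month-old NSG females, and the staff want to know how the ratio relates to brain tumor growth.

Each region emits background plus tumor light, so the ratio is R = (b₁ + H)/(b₂ + T), where H and T come from head and trunk tumors. R tracks H only while T stays negligible or constant.

Now write T = T₀ × exp(gt). The growth rate g belongs to the cells and host together. It can be near zero in young estrogen-deprived mice yet positive in aged mice without estradiol, even after ovariectomy. Both H and T then increase, and R can stay level or fall while disease spreads.

Therefore drop the ratio. Plot each region over time against the same region in a tumor-free mouse. Anticipate trunk disease in most or all aged animals, and set humane endpoints for it. Confirm locations through ex vivo organ examination and blinded counts in spaced brain sections.

Few lines have been characterized this way, so estimate g in a pilot with intact and ovariectomized aged mice, plus young ovariectomized mice with and without estradiol. A positive g does not exclude a contribution from non-ovarian estrogen.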